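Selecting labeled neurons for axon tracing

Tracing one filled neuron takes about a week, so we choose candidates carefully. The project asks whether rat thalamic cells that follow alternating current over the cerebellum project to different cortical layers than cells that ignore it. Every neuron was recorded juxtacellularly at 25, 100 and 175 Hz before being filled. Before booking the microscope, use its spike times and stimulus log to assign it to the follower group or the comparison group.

1. Clean the traces with a moving cycle-averaged artifact template, and check spike waveforms around the cycle. Artifacts can make an indifferent cell appear driven.
2. View spike phase histograms at all three frequencies. A neuron with one hump at 25 Hz may have two opposite humps at 100 Hz.
3. Always calculate PLV2 = |mean(exp(2iθ))| along with the usual locking score, PLV1 = |mean(exp(iθ))|, from the spike phases θ. This step matters most, because opposite humps erase each other in PLV1 but reinforce each other once phases are doubled.
4. Assign a neuron to the followers if its better score passes 4.2/√N at any frequency, where N counts that block's spikes. Using only PLV1 would put strong followers in the comparison group and blur any anatomical difference.
5. Rescore with false periods unrelated to the stimulus or its harmonics, and try nearby thresholds. Bursting can inflate chance scores, and borderline cells are poor candidates for a week of tracing.
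6. Note significant responses with PLV2 above PLV1 as bimodal. Do not infer inputs from this label, because it describes only the histogram.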